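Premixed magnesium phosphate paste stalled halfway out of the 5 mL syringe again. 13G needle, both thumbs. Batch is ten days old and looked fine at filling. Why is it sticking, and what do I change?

Stalling halfway is most likely filter pressing, where the carrier is squeezed out ahead of the powder and leaves a plug too dry to move. Pushing harder only packs it tighter and can blow the needle off.

Release the pressure, remove the needle and try again, then cut the barrel open and compare what you find with these causes.

1. Filter pressing leaves a dry, packed remainder that turns back into paste with a drop of carrier, and the first portion out is often runny. Try two or three percentage points more carrier by weight. If that isn't enough, use a more viscous carrier or blend about one part fine magnesium phosphate with three parts coarse, both of which slow liquid movement through the paste.
2. Settling during storage gives a similar plug, but an unused syringe will already have a wet end and a stiff end. Remix through a Luer connector into a second syringe just before use, and store syringes horizontally. Blending in fines helps here too.
3. Moisture causes partial setting, with hard grains that won't soften in carrier. Discard that batch, then use dried powder and anhydrous carrier, and seal the capped syringes in foil with desiccant. Check whether any of your salts are hydrates, as they can bring in water.
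4. A blocked needle is likely if the stop was sudden and the remaining paste flows through a fresh one. Sieve the powders below about 100 µm, including any phosphate salt, and break up agglomerates during mixing.

For the next attempt, I'd remix the paste, provided it isn't gritty, and load it into 1 or 2 mL Luer-lock syringes with the shortest needle you can use. The narrower barrel gives much more pressure for the same thumb force. Push steadily without pauses, and fall back on an 11G needle or tapered nozzle if necessary.

If you change the recipe, test extrusion fresh and at ten days, and recheck setting and strength, since extra carrier adds porosity. Avoid milling all the powder finer, which can raise the force. In glycerol-based struvite pastes, fines can also shift the product to the lower hydrate dittmarite, probably by restricting water entry, so use as little as works and check the set phases by XRD.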